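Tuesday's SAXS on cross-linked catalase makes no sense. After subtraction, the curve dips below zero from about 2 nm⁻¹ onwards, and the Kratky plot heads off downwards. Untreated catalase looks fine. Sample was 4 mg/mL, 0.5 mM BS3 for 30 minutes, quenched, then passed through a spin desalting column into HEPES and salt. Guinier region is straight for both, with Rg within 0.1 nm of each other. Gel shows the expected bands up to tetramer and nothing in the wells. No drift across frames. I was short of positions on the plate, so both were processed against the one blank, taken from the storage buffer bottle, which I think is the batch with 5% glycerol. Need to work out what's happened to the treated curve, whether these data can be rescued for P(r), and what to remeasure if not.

This looks like over-subtraction from a mismatched blank. Desalting moved the treated catalase into glycerol-free buffer, while the untreated sample presumably still matched the storage buffer. Glycerol raises the background, so subtracting it drives the curve negative where protein scattering is weak, and the Kratky plot magnifies that. Your Rg, gel and stable frames all suggest the protein is fine.

The data are probably recoverable. Confirm which bottle you used, then have the actual desalting buffer measured in the same cell with the same settings. Include the storage buffer too: if it overlays Tuesday's blank after normalisation, you can reasonably subtract the new HEPES blank from your original frames. If the dip persists, check transmission normalisation and capillary fouling.

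Failing that, adjust the blank's scale or add a constant until the high-q tail resembles the untreated one. Calculate P(r) using data up to about 1.5 nm⁻¹ for both samples, and check that its shape and Dmax survive small changes in the correction. Truncation alone won't remove the error. This supports an overall size comparison if you report the adjustment, but not claims about flexibility or subtle changes.

For those, or if P(r) is unstable, dialyse both samples in the same beaker and remeasure at 1, 2 and 4 mg/mL, bracketed by dialysate blanks. SEC-SAXS, if available, supplies its own matched blank.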